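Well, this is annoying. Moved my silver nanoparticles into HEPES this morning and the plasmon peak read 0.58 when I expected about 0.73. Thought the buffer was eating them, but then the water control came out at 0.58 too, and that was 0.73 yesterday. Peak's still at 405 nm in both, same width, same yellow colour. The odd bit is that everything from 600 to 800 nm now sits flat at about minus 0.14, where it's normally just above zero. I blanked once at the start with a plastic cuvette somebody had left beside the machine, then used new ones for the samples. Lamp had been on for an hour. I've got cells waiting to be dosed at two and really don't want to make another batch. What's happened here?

Your particles are almost certainly fine, and the blank is the culprit. The peak and baseline both fell by about 0.15, so that borrowed cuvette was probably dirty, scratched or a different plastic. Adding the offset back gives your expected 0.73.

1. Reblank with water in a new cuvette from the same box as your sample cuvettes.
2. Reread both samples, expecting about 0.73 at 405 nm and just above zero from 600 to 800 nm.
3. If the baseline stays negative, check the cuvette's orientation and fill height, then blank and measure in the same one.

If time is short, subtract the 800 nm reading from the peak and compare with yesterday's treated the same way. You don't need another batch, so dose at two as planned.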